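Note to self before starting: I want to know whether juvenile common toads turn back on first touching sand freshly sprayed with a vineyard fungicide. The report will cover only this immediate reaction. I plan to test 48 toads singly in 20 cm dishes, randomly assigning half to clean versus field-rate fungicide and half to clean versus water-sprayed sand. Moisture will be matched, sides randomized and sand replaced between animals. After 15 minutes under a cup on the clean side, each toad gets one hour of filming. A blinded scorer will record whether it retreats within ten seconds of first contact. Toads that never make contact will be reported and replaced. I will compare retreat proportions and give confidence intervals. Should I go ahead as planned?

What could make a toad turn back, or fail to, for a reason other than the fungicide? Damp sand is the obvious candidate, since toads take up water through their belly skin and attend closely to moisture. But moisture is matched, and the water-sprayed group shows how often they retreat from a harmless sprayed surface. Randomized sides handle light and room cues, while fresh sand removes the previous animal's traces.

The dish is small, and a toad startled by the lifting cup might hop straight across the boundary. That could blunt a difference. Still, each animal has time to settle, release is the same in both groups, and common toads tend to walk or make short hops. I see no strong reason to expect bolting to dominate.

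Is an hour too short? Toads can sit still for long periods, so it might be if I were estimating time spent on each side. I only need one contact, though. Likewise, irritation that develops through slow skin uptake would escape a ten-second window, but my report covers only the immediate reaction, so that is outside the claim.

Vapour gives me more pause. A toad might smell the formulation and never approach, and replacing it would select for less sensitive animals. However, I am already reporting those that never make contact, so an imbalance between groups would be visible. My question is also about what happens on touching, which makes the toads that touch the relevant population.

Deciding what counts as turning back involves judgment, but the scorer is blind and the window is fixed. Each toad contributes one independent observation. With 24 per group, the interval around the difference could extend about 25 to 30 percentage points either way, so I could miss a modest response. A strong one should show, and the confidence intervals will make that limit plain.

I am fairly confident that the design fits the narrow question I am asking, so I will go ahead as planned.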